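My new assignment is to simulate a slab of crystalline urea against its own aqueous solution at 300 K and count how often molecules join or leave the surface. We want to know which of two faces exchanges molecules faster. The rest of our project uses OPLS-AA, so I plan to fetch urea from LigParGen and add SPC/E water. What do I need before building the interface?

I need both phases right, and LigParGen's urea is effectively a different force field from tabulated OPLS-AA. It makes solutions too dense. It can also turn the crystal amorphous at 300 K despite plausible minimized cell lengths and cohesive energy, though that rests on one case judged by eye. I could end up with no crystal face at all.

I'll take the complete tabulated OPLS-AA and GAFF-D3 sets, inspect bulk crystal packing through about 10 ns of dynamics, and compare solution density and diffusion with experiment. I'll build the slab with whichever handles both phases better.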